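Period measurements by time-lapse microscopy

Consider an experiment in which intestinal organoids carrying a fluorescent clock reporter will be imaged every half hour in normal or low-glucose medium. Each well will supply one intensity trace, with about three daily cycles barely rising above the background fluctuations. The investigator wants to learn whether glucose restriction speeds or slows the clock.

A single fit can conceal a disagreement here. With three weak cycles, different estimators can assign opposite directions to one treatment. This is known from MCF7 Bmal1:luc luminescence under 50 μM nobiletin, and should be checked for in fluorescence.

Test each trace for rhythmicity first. Then calculate period from a damped cosine and from the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Test and report all five treatment differences, correcting for multiple comparisons. When significant differences oppose one another, or either group is not reliably rhythmic, claim no direction.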